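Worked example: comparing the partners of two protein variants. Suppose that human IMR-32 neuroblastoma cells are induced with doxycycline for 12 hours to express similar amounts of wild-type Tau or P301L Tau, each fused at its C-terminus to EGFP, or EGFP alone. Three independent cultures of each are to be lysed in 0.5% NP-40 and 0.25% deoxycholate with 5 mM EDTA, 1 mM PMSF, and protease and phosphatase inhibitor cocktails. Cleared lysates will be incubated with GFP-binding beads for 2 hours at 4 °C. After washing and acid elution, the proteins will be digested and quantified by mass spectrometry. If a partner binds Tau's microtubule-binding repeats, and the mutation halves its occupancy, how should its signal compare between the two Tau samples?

The beads capture EGFP, so the partner's signal depends on how much tagged Tau is recovered and what fraction carries the partner. Could cleavage leave the beads holding fragments or free tag instead? To distort the comparison, it would have to remove the repeats from much more of one variant than the other. That is unlikely for similarly expressed proteins differing by one residue, induced briefly and captured in the cold with protease inhibitors. Modest shared cleavage would lower both signals without changing their ratio.

After subtracting the EGFP-only background and normalising to recovered Tau, the partner's signal with P301L should be about half that with wild-type Tau, a log2 ratio near −1.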